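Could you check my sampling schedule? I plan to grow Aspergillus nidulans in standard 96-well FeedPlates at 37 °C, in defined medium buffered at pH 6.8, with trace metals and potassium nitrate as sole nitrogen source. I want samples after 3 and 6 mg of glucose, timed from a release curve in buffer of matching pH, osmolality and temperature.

You're carrying a calibration from a simplified solution into a richer one, which fails if an extra component changes what the device delivers. For this matrix the known offender is ammonium. It cuts measurable glucose by about half at 20 mM and above, possibly by reacting with it as ammonia, so buffer-based sampling times come much too early.

That requires ammonium in the wells, however, and your recipe has none. Potassium nitrate doesn't reduce delivery, and you've matched the physical conditions.

Go ahead with the buffer curve, using three wells per time point and weighing for evaporation. Fit a line with its intercept and read off both times, which should fall within about a day.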